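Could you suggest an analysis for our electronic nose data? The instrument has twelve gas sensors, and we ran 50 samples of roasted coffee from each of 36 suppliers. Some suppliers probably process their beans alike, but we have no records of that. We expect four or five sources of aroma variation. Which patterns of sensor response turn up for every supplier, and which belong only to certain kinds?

I would use common and cluster-specific simultaneous component analysis. It makes some loadings identical for everyone and lets you see how much fit you give up.

Avoid deciding from 36 individual PCAs and a Tucker congruence threshold of .95. Each PCA follows its own noise, and rotation can leave general and local patterns blended. Even with the most favorable rotation, noisy data may miss that threshold something like half the time when sharing is exact.

1. Center and scale each sensor within each supplier, giving matrices Xᵢ.

2. Set the total number of components, Q, to four, and later repeat with five. Scree plots tend to suggest too few.

3. Write Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C contains Q−s columns for everyone, and Bₖ contains s columns for supplier cluster k. Scores Fᵢ are uncorrelated with unit variance.

4. Given a partition of suppliers, start C from pooled PCA and Bₖ from each cluster's residuals.

5. Take the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √50·UVᵀ. Obtain a new C by regressing the stacked data on the common scores, and a new Bₖ by regressing cluster k's data on its specific scores. Continue until the fit stabilizes.

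6. Transfer each supplier to the cluster that fits it best and refit until none moves. Retain the best of 25 random partitions and one taken from the s = Q model. Pick the number of clusters at the elbow of the s = Q fits.

7. Now make the central comparison. For every s from 0 to Q, calculate R(s) = 1 − SSresidual/SStotal. The cost of sharing is R(Q)−R(s). Select the s with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], and view the curve too, since this ratio cannot choose all or nothing shared.

8. Rotate C and each Bₖ separately, and report C as the shared patterns.

With Q, clusters and split all unknown, expect the exact model only about half the time. Confirm that starts agree and that your conclusions survive in adjacent models. Similar specific patterns can look common, and correlations between common and specific scores cannot be represented.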